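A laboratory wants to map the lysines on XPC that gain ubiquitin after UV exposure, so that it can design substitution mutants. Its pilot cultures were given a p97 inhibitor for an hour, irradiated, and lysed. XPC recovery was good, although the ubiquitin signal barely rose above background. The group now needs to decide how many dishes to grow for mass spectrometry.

Rerun the pilot without inhibitor before scaling up. Blocking p97 beforehand, like blocking the proteasome, can suppress induced ubiquitylation, probably by draining free ubiquitin. Even protein that builds up on chromatin may then offer fewer modified lysines to map. Harvest at several early times, including 15 minutes, using denaturing lysis and nuclease. Reports of this effect vary, so compare vehicle with pretreatment, each with and without UV. Divide ubiquitin signal by recovered XPC, normalize to unirradiated vehicle, and size the preparation from the condition giving the strongest UV-induced signal.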